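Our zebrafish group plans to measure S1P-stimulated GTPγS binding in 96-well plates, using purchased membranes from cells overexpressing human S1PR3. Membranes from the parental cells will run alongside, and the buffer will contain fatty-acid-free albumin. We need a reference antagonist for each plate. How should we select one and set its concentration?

Background from the host cells is the common concern, but your parental membranes will measure that.

Picking an S1P antagonist from a catalogue can go wrong when the description has to travel between species. In zebrafish embryos, the S1PR3 antagonist TY52156 acts on S1pr1 at 100 µM, so drugs for those animals are chosen by overexpression rescue. The suspected causes require either a diverged receptor or a barrier to uptake. You have the human protein that the label describes, in membranes directly exposed to the buffer, so neither applies.

Go by the catalogue and order TY52156. Run an ordinary dilution series around its published human binding constant, with S1P giving about 80% of maximal stimulation. Use the lowest concentration that reaches the inhibition plateau as your plate reference.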